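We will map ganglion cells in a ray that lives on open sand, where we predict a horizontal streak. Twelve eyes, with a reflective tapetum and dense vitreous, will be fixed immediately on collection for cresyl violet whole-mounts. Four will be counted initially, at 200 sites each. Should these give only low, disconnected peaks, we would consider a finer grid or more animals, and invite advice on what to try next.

Review. Decay before fixation would be most reviewers' first thought, but immediate fixation answers it.

My concern is that both fallbacks retain a step in which something must pass through an intervening layer. If it is held back, the result is falsely low however often it is repeated. Cell biologists meet this when a porous divider makes lipid transfer seem to require contact, possibly because large carriers cannot cross. Here vitreous may impede the dye, and the authors could reject a correct prediction. A finer grid cannot find unstained cells, and further animals could repeat the error.

In thick-vitreous reef fish, the gel can be hardest to detach along the central meridian, where ganglion cells crowd most. The resulting pale staining is the probable reason that a continuous streak can appear in pieces, at a third to a half of its peak density, while peripheral counts hold up. Whether rays behave alike needs checking.

The next step should be to compare staining in the gaps with that at the periphery. If the gaps are faint, take spare eyes, remove the vitreous thoroughly without scraping, and recheck the meridian before mounting. Artificial gaps should then fill. Withhold topography and acuity until staining is even.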